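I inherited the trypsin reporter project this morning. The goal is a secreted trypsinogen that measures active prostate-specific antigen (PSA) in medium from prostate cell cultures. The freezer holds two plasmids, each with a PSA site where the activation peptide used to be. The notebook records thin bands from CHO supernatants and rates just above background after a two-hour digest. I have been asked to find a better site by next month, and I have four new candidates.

Poor yield and poor activity together make me suspect the scaffold first. Both plasmids lack trypsinogen's acidic propeptide, and that can cost expression as well as something like three quarters of the activity. Loading equal protein would not settle it, because the activatable fraction may differ. If I drop four new sites into that backbone, I may reject them all for the wrong reason.

My main job is therefore to rebuild. The order will be signal peptide, whole native propeptide, PSA site, mature trypsin, and C-terminal His tag. I must check that the cut lands exactly at the mature N-terminus, so that it carries away everything upstream.

All six sites go into this layout, and I will express the two old plasmids alongside their rebuilt partners. Yield and activity per milligram get separate columns. Support for this design is slim and its mechanism is unknown, so those pairs will tell me what it buys in our cells. Neither old site gets rejected before then.

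Two hours may also be too short. I will sample across a day, with and without PSA, and use the plateau, which I expect after several hours. I should not assume the trypsin has digested itself, since in 1 mM calcium it can stay active for weeks.

At the chosen time I will fit substrate curves and calculate the window as activated Vmax over untreated Vmax. Around a hundredfold would be a reasonable hope, with Km changing little. For the best construct, I need an immunoblot showing that the propeptide is gone and N-terminal sequencing showing where PSA cut.

That leaves the samples. Serum inhibitors can block PSA, so I will ask for serum-free medium. I will also test whichever other proteases the cultures may release. I cannot count on the inserted residues to keep trypsin silent after an upstream cut, and if enterokinase is present, this design will not suit those samples.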